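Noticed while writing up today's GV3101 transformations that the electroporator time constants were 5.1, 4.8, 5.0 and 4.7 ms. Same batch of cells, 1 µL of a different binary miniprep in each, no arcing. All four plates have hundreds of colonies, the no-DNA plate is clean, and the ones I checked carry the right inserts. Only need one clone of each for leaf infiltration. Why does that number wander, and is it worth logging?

That spread is normal, and all four transformations worked. Time constants of 4.7 to 5.1 ms are what you expect from well-washed cells with a little clean DNA, so there is nothing to fix or repeat.

The number is the time the voltage takes to fall to about 37% of its peak, and it equals resistance times capacitance. With the common settings of 200 ohms and 25 µF, that is nominally 5 ms. Your sample sits in parallel with the instrument's resistor, so anything that makes it more conductive shortens the pulse slightly. Each miniprep brings a different trace of salt, and small differences in volume, temperature and cuvette add to that. Component tolerances explain a reading just over 5. It mostly reports conductivity, and differences this small tell you nothing useful about transformation efficiency or the quality of a clone.

It's worth jotting down because it takes seconds and helps if a plate ever comes up empty, but it doesn't merit tracking. For today, "4.7 to 5.1 ms, no arcing" beside the settings and cell batch is plenty. I'd pay attention if it fell below about 4 ms along with poor yields, or if samples arced. One low sample points to salty DNA, which you can dilute or clean up, while a low reading with cells alone means they need more washing.

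Go ahead with one verified colony per construct. Restreak it on selection, grow it at 28 °C, and freeze a glycerol stock from that culture so that later infiltrations all start from the same clone.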